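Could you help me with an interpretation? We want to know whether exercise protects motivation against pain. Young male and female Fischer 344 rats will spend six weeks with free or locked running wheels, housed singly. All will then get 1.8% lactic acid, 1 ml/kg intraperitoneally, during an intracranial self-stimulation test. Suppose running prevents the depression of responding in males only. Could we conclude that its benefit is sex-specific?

Your comparison treats an equal input as an equal burden. When groups differ in susceptibility, a modest protection can cancel the small disturbance in one and barely dent the large one in the other. Exercise could be equally useful to both sexes and still seem to favour whichever had less to overcome.

That may well be your males. In this strain, 1.8% can merely nudge their frequency-rate curve rightward while clearly lowering maximal rate in females, despite matching baselines. Males can need about three times as much, 5.4%, for a comparable fall. Nobody knows why, and findings vary between labs, so check it in your colony.

Before claiming specificity, give ascending concentrations to a few sedentary rats of each sex, and choose a pair that lowers maximal rate partially and similarly. Don't give females 5.4%: limited evidence suggests that one injection can almost abolish responding and leave it below baseline two weeks on. Verify recovery between injections, then compare runners with controls within each sex, reporting the concentration beside each result.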